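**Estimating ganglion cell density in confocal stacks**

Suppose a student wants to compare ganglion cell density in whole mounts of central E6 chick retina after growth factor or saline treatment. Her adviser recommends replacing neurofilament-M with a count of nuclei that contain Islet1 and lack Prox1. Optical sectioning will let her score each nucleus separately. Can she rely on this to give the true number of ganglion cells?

She can use it as an estimate, but its accuracy has not been established. It is the first alternative to try because neurofilament-M at this age labels precursors of every neuronal class. Even a complete three-dimensional view cannot repair that count, since amacrine and horizontal precursors migrate vitreally as ganglion cells do.

What Prox1 achieves is the removal of horizontal cells. It leaves in the first cholinergic amacrine cells, which sit among ganglion cells at E6 and express Islet1. Their share is unknown and may be small. They lack Brn3a, and they also lack AP2α, so a clean result with that amacrine marker does not rule them out.

She should match retinas by Hamburger–Hamilton stage and field position, count Islet1-positive, Prox1-negative nuclei, and either exclude choline acetyltransferase-positive cells or cross-check with Brn3a. In each treatment group she should also look for overlap between Islet1 and AP2α. If there is none, she can report the count as estimated ganglion cell density. If there is overlap, she should exclude those cells before comparing treatments.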